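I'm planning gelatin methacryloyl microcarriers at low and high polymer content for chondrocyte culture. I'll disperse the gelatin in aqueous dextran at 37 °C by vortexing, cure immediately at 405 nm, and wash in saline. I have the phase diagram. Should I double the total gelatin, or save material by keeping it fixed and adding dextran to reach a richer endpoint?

The economical route counts on droplets having their equilibrium makeup at the instant you stop shaking them. Two watery phases may intermingle under agitation, and if they set before sorting themselves out, the product reflects the whole recipe.

With total gelatin unchanged, your "high" carriers could end up much like your "low" ones, and the chondrocytes would seem indifferent to a contrast they never met.

I'd start by doubling the gelatin. Vortexed, promptly cured PEG-dextran mixtures give pellets whose polymer content tracks total PEG about linearly, instead of the endpoint, probably from that intermingling. I can only suspect the same of gelatin, so make three small batches: your baseline, one with double the gelatin on the same tie-line, and one with baseline gelatin on a richer tie-line. Match temperature, curing delay and packing, rinse samples in water, and compare dry-to-wet mass. If only the doubled batch rises appreciably, calibrate against total gelatin.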